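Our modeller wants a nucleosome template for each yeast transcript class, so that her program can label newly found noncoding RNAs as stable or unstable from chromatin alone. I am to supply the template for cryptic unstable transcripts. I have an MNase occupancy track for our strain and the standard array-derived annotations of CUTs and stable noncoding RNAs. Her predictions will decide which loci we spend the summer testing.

Annotations like these arise when someone hybridises RNA from wild-type and rrp6Δ cells and labels the segments that look brighter in the mutant. Noise, thresholds and culture differences can let in transcripts that barely respond. If those are really stable RNAs, their 3′ nucleosome gaps will enter my template, and the program will learn to accept a stable feature as evidence of instability. Testing it against the same labels wouldn't expose the mistake.

So the labels need testing first. I need stranded RNA-seq replicates of both genotypes under our conditions, normalised per ten million mapped reads and averaged. I'll confirm entries where (rrp6Δ + 1)/(wild type + 1), taken base by base, remains near twofold or above, then see whether shifting the cutoff alters the template.

Ideally I'll make fresh calls too, using a hidden Markov model biased towards long stretches of that ratio. That means removing rRNAs, snRNAs, snoRNAs and genotype artefacts, bridging same-strand gaps up to 450 bp unless RT-PCR suggests otherwise, and dropping anything below 100 nucleotides or in the weakest third of nonzero mutant coverage. Sharing at least 25% of either length links a call to an old entry.

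Comparing coverage and fold change across the groups will separate clear nonresponders from entries too faint to judge. I won't relabel either kind as stable, since other nucleases may act on them.

Then I'll overlay full, confirmed and unconfirmed profiles with coding and stable noncoding references, across unscaled 500 bp windows at both ends. Only the confirmed profile becomes the template. Any dip it retains needs checking for neighbouring genes and digestion bias.

Before handing it over, I'll check independently mapped ends and, if I can, another strain. Evidence for a 3′ difference is thin, and I'll tell her that a flat template means only that there is no well-defined depletion, since variable termination could conceal some.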